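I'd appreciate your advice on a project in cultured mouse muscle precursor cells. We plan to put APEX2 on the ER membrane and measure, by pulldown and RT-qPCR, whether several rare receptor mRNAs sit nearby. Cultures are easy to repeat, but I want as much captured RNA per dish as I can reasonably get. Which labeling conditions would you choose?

Most people would try 0.5 mM biotin-phenol for the probe, then add more. In cultured human cells, that starting dose limits ER RNA yield, and going to 5 mM substantially increases off-target capture. Biotin-aniline at 5 mM improves yield there while largely avoiding that penalty, and 10 seconds of peroxide does nearly as well as a minute. Take the same behavior as your working assumption for mouse cells. Start with 5 mM biotin-aniline for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, then quench and extract at once.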